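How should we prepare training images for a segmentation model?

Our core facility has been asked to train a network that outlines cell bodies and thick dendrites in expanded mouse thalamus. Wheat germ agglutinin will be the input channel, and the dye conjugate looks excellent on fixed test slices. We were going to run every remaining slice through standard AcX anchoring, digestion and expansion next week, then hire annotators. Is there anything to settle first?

Change the label before committing that tissue, or your annotators may have little to outline. This lectin's scarcity of lysines makes AcX anchoring inefficient, however good the slices look or your antibodies survive.

Incubate with the biotinylated lectin, then acrylamide-modified streptavidin, washing after each. Do both before anchoring and gelation, so the streptavidin locks the pattern into the polymer. After digestion and protease washout, reveal it with biotin-coupled fluorophore, wash and expand.

Outcomes vary from lab to lab, so first compare one such gel with direct-conjugate and no-lectin controls.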